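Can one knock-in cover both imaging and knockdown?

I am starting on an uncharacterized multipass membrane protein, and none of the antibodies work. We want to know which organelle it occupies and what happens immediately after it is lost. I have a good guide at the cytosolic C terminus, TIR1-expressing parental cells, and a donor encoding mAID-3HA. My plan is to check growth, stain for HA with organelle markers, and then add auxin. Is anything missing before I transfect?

Add a second knock-in carrying only a small epitope, and assign the organelle from that line. The mAID-3HA cassette is roughly 11 kDa and can leave most of a multipass protein in an earlier secretory compartment, even at a terminus that tolerates small tags. Your staining could be crisp, specific and in the wrong organelle.

Growth can remain normal, presumably because a little correctly delivered protein is enough. Normal detergent solubility and loss of signal with auxin do not establish location either. Extra clones or fractionation of the same fusion would repeat the error.

1. Build both lines in parallel with the same guide, homology arms, parental cells, linker and untranslated region. Use the same 1–4 kDa epitope in each.
2. Co-stain the epitope-only line with compartment markers at different cell-cycle stages, since residence may be brief.
3. Image untreated degron cells alongside it, including endoplasmic reticulum (ER) and Golgi markers. For each cell, subtract background and divide the signal inside each marker mask by the total signal. Judge differences between lines against variation among clones. Take longer exposures to look for a faint pool at the destination.
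4. Blot the lines together. After allowing for tag mass, changed proportions of full-length and shorter forms suggest altered processing.
5. If the locations disagree, provisionally trust the small tag. Check it with another tag position or mass spectrometry of fractionated untagged cells, especially if it also marks the ER or Golgi.
6. Keep a misplaced fusion for depletion if the line behaves normally untreated, degrades the protein efficiently and is rescued by a degron-free copy. Confirm the phenotype by independent knockdown. Otherwise, move the degron or change systems.
7. Include untreated degron cells and auxin-treated parental cells in molecular comparisons.

The evidence for this problem is narrow, its frequency is unknown, and tag size is not the proven cause. One line would suffice if it matched an independently established location, but you have none yet.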